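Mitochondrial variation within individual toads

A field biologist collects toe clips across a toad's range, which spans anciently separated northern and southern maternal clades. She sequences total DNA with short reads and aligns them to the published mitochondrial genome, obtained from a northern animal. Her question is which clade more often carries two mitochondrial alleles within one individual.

A quick tally could wrongly declare the southern toads more heteroplasmic. Distance from the reference can inflate mixed calls substantially, even with deep coverage, strict mapping quality and a 15% allele cutoff. Assign clades from a coding-region tree, choose a complete reference near each clade's root, and realign every toad to its own clade's sequence before counting, filtering or comparing. Evidence for the size of this bias is limited, so also align each clade to the other's reference with identical settings. Higher counts in both swaps implicate the reference.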